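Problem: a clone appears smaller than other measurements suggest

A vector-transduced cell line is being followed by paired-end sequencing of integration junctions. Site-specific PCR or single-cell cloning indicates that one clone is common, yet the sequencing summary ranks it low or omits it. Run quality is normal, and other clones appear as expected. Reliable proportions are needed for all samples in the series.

Most people first sequence more deeply. That rarely helps, because extra reads meet the same filter and repeat the same fragment lengths.

If the site is nearly absent, examine the identity cutoff. Its reads share a flank, so one locally divergent region can push almost all of them below 95%. Switch to BWA-MEM without that cutoff, and require high mapping quality, 60 aligned bases and an exact match for the first three bases past the vector. Tabulate ambiguous hits separately. If BLAT is mandatory, compare 95%, 80% and no cutoff, relaxing its internal threshold too, and inspect sites that jump. No setting is always best, and removing the cutoff adds noise and run time.

If the site is present but low, suspect exhausted shear lengths, even after statistical correction. Use its distinct unique molecular identifiers divided by the total across sites, or check its read fraction, allowing for PCR bias.

Evidence for both faults is limited to one cell line. Confirm the repair with clones of known copy number and dilutions spanning 0–100%, then apply identical settings throughout the series.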